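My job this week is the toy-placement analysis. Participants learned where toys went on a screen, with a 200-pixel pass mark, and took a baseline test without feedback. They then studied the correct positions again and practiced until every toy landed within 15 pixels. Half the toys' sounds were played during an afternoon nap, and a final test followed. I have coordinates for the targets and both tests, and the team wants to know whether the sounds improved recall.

Is distance from the target a fair score here? It can mislead when loose training leaves people holding their own slightly wrong positions and nothing corrects them before cueing. The sound then presumably preserves the wrong position, and I would want the distance between the baseline and final placements to capture that.

But these participants relearned the true positions to a tight tolerance after baseline. Whatever offsets the first test recorded had been trained away before the nap. Movement from those old answers would largely reflect correction, and someone who fixed a bad placement would look forgetful. The target is the right reference for the memory they took to bed.

I'll do the ordinary analysis, then. For each toy, error = sqrt((x_final − x_target)² + (y_final − y_target)²). I'll confirm that the cued and uncued sets were comparable at baseline, average final error within each set for each person, and subtract cued from uncued. I'll test those differences against zero and give the mean with its confidence interval. A positive difference would mean that the sounds left recall more accurate.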